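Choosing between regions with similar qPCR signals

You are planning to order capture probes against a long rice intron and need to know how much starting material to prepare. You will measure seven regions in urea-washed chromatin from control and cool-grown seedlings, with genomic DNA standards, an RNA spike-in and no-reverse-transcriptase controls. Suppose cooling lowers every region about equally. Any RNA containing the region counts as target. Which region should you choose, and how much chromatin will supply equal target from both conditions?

Diagnosis: An even reduction needs no correction for this purpose. Such a profile causes trouble when it is taken to mean that only initiation changed, since washed chromatin can lack the slope expected from faster splicing. Separating those rates calls for total RNA measurements and a joint fit that includes lariats.

Your decision depends only on how much target the chromatin contains. A growing transcript, a finished precursor and an excised intron would all count, and you are measuring the same fraction that you will use for capture. The ordinary abundance calculation therefore answers the question.

Procedure:

1. Convert each quantification cycle to a quantity with that amplicon's genomic DNA standard curve. This puts the different primer pairs on a common scale.

2. Read the no-reverse-transcriptase wells as you normally would, and exclude measurements with appreciable DNA background.

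3. Correct for recovery with the spike-in, then divide by the amount of chromatin extracted. Use the same measure of input for both conditions.

4. Average the technical replicates within each preparation. Calculate the mean and spread across biological replicates for every region and condition.

5. Choose a region with a strong, reproducible signal in both conditions and a sequence unique enough for specific probes. If several are equivalent, let probe design decide.

6. Divide the desired amount of target by the target per unit of chromatin to obtain the input for each condition. If the cool-grown material contains a third as much, for example, it takes three times as much chromatin to supply the same target.

Resolution: Record the values as chromatin-associated intronic RNA per unit of input. Order probes for the selected region and scale the two preparations by the amounts you calculated.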